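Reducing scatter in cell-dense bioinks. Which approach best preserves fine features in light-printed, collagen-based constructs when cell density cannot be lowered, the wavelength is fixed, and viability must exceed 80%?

Refractive index matching with iodixanol is my first choice. Cells scatter largely because their index, about 1.36 to 1.39, exceeds that of the surrounding ink, so closing the gap tackles the cause.

Test 0, 20, 25, 30 and 35% w/v iodixanol at your real cell density, keeping polymer, initiator and osmolality constant. Start with concentrated collagen, because the 60% iodixanol stock will take up about half the volume. Compare how much a projected spot spreads through a thin layer, then print lines and channels with the best two mixes. Choose the lowest concentration that resolves your features, and recalibrate exposure, since clearer ink cures deeper.

Iodixanol reversibly inhibits collagen I fibril formation well below these levels, which keeps the ink workable but means you shouldn't expect warming to set it. Rely on covalent photocrosslinking, using methacrylated collagen or norbornene-modified collagen with a thiol crosslinker, or blend in GelMA. Before committing cells, check curing with and without iodixanol and measure stiffness after washout. Don't assume the printed collagen is fibrillar.

Add the cells last, aim to print within 30 minutes, and remix gently just beforehand, because they can float in the dense ink. After curing, wash out the iodixanol with several changes of warm medium. Check viability at 24 and 72 hours, including the construct's center. If it falls below 80%, an unexposed sample of the same ink will separate formulation toxicity from light and radical damage.

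If channels still fill in, add an absorber suited to your wavelength, such as tartrazine at 405 nm, starting around 0.5 to 1 mM for layerwise printing. This limits stray curing but lengthens exposure, and is poorly suited to volumetric printing. If your cells won't tolerate iodixanol or your ink must set by forming fibrils, the best fallback is computational correction of the projected patterns, which leaves the ink unchanged but recovers less detail in very turbid samples.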